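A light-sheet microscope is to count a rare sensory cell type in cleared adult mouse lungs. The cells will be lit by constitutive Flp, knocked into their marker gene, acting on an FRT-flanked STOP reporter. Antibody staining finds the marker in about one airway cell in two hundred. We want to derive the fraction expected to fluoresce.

Flp excision, like Cre excision, is irreversible and inherited. If p(s) is the probability that a still-unrecombined lineage recombines at stage s, then P(labeled) = 1 − ∏[1 − p(s)]. Adult staining or direct reporters inform only the last factor, yet one early p(s) near 1 labels nearly everything. Thus Tnfrsf17 (BCMA), restricted to antibody-secreting cells in adults but transcribed in 4- to 8-cell embryos, gives body-wide Cre labeling. Before predicting, inspect expression at each stage from oocyte through early post-implantation. Transcript levels cannot fix p(s), so confirm with a reporter cross.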